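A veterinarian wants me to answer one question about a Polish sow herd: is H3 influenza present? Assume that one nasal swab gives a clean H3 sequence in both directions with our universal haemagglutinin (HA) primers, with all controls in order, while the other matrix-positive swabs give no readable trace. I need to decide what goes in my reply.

The blank traces remind me that universal HA primers can serve European pig swabs badly. There is at least one set that produces no trustworthy sequence from the majority, even when they contain abundant virus. If I had to assign a lineage to every swab by sequencing, I would turn to the pan-HA-SIV pool, with its four lineage-specific pairs and separate cycling programme. It brings back about two thirds of such failures, mostly among the stronger swabs.

But what does that problem do to this particular answer? It leaves sequences missing or unreadable, which gives me no reason to distrust a clean one. I have an H3 read in both directions with valid controls, and a single swab is enough to establish presence. Whatever the other swabs contain, typing them could not undo that finding. They would matter if the veterinarian asked how many sows carry H3 or whether H1 is absent, and she is asking neither.

I'll reply that H3 is present, confirmed by sequence, and close the request without further PCR.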